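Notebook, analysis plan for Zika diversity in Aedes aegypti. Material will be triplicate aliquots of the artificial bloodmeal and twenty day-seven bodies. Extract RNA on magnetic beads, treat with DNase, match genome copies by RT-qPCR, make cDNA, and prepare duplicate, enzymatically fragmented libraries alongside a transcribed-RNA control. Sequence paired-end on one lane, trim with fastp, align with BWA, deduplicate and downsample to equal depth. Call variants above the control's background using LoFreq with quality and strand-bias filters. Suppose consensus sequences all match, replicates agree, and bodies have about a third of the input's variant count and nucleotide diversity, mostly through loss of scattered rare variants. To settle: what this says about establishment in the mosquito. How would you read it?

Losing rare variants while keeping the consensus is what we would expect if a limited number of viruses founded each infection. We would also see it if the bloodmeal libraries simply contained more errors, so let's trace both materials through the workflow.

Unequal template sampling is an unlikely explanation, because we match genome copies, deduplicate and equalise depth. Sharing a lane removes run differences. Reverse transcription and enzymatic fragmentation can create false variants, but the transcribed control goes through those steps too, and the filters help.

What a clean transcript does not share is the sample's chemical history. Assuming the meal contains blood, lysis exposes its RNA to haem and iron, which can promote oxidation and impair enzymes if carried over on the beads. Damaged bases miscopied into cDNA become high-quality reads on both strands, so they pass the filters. Would agreement between replicates rule that out? Duplicate libraries come from the same RNA, and all three aliquots come from the same meal, so they could share both the damage and its favoured sites. Washing away haem would not repair bases already altered. By day seven, however, the mosquitoes have digested the blood and the virus has made fresh genomes. Any such error would fall mainly on the input, and would look like scattered rare variants that vanish in the mosquito while the consensus stays put. That is the pattern we are trying to interpret, so the risk deserves a direct test.

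The existing reads can provide one. Oxidation chiefly affects guanine, which then pairs with adenine and appears as G>U. A founding bottleneck should remove variants without regard to substitution type, whereas damage would concentrate the meal's surplus in that one class.

I would compare all twelve substitution types in genome orientation across the meal, bodies and control before drawing a conclusion. If rare G>U calls are enriched only in the meal, I would exclude them by the same rule from every sample and recalculate counts and diversity, accepting that a few may be real. A gap that persists supports narrowing by chance or selection, while one that disappears gives us no good evidence of either.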